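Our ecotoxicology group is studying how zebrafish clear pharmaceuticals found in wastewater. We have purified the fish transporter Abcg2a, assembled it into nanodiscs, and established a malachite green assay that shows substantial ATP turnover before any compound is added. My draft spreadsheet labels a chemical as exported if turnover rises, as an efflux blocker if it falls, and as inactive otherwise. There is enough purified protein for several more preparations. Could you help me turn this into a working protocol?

The phosphate in each well comes from two populations, transporters cycling empty and transporters cycling with a chemical bound. If f is the bound fraction, then v ≈ (1 − f) × v_empty + f × v_loaded. Your spreadsheet therefore records which cycle is faster, and that can change with the membrane.

Human ABCG2 is the warning here. Topotecan is transported and stimulates it in liposomes, yet slows it in nanodiscs, where the empty cycle is much quicker. Your rule would call that substrate a blocker. The discs have not simply reached top speed, since the smaller estrone-3-sulfate still accelerates them. Topotecan probably hinders the closing motion needed for hydrolysis.

I would proceed this way.

1. Rename your categories as raised, lowered and unchanged in nanodiscs. Keep all three eligible as substrates. This is the most important change.
2. Using a single preparation, measure solvent, each chemical at 50 µM, a stimulator and an inhibitor, with 2 mM ATP and 10 mM MgCl₂. Choose a temperature that suits the fish protein. Estrone-3-sulfate and Ko143 are candidate controls, but verify them for this species.
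3. Run concentration series to size the effects, then check their directions in independently assembled discs.
4. Put some spare protein into liposomes and repeat. Report ATP per transporter per second as well as fold change, since slowed discs can still outrun stimulated liposomes.
5. Measure ATP-dependent uptake of the chemical itself into vesicles, for example by mass spectrometry, before assigning a label. Competition with a probe cannot establish export. Nor should you convert turnover into clearance, as human ABCG2 can spend around twenty ATP per molecule moved.

The reversal has only narrow support and may not carry over to zebrafish, so step 4 is your check. Match lipids and sterols between formats where possible, because they may matter as well as the scaffold, and do not sort chemicals by size in place of testing them.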